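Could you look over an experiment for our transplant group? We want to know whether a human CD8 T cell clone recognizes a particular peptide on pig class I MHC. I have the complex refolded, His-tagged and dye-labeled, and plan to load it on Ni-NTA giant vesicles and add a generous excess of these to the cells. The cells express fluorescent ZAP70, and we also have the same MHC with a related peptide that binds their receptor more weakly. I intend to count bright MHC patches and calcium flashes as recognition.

Begin without the cells. Mouse and human class I complexes prepared like yours make vesicles adhere and gather at the contacts with no receptor present, possibly through weak interactions that cooperate once a membrane concentrates and orients the protein. Find out whether your pig complex does this before you trust a bright patch.

1. Prepare vesicles carrying only the pig complex, at the loading the cells will see, and include a lipid dye. Do the same for the weaker-peptide complex.

2. Prepare CD58 vesicles alone as the negative control, and CD2 vesicles mixed with CD58 vesicles as the positive control. A clean CD58 result does not clear your MHC, since proteins with the same anchor behave differently.

3. For each touching pair, divide the contact intensity by the sum of the two free-membrane intensities. Simple overlap gives 1. Do this in both the protein and lipid channels.

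4. Call the complex self-binding if it exceeds both CD58 alone and the lipid dye. If it does not, proceed with the cell experiment.

5. If it does, identify the cells by their own label and score only vesicle-cell contacts. This matters most, because with vesicles in excess, many patches could lie between two vesicles, including ones sitting right beside a cell.

6. Compare the two peptides at matched loading, measuring MHC enrichment and ZAP70 recruitment at those contacts. Self-binding complexes can still be recognized specifically. T cells can distinguish ones about threefold apart in receptor affinity, with the stronger giving more of both signals.

7. Do not score recognition by whether calcium flashes occur, as a weaker peptide can trigger them too.

Use the batch if enrichment at cell contacts clearly exceeds that with the weaker peptide, and report recognition when ZAP70 recruitment is higher as well.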